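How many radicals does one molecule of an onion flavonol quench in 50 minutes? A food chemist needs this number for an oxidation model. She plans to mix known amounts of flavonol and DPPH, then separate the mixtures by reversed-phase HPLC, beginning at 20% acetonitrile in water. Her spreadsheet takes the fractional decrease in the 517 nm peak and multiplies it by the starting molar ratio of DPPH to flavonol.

The peak records radical that has survived both the vial and the separation, since a water-rich gradient also reduces DPPH. Let C be the starting concentration, x the concentration quenched by flavonol, and L an approximately fixed loss during the run.

The control area is k(C − L), and the sample area is k(C − x − L). Their fractional difference is x/(C − L), so the spreadsheet overstates the answer by C/(C − L). When L is half of C, the answer doubles. When L reaches C, the peak disappears, which can happen even at 1 mM.

Therefore C must greatly exceed L. Inject DPPH alone at six evenly spaced concentrations from 0.5 to 3 mM under identical conditions. Find where the ratio of radical area at 517 nm to reduced-form area at 330 nm stops rising without detector saturation, and work above that point. Support for a universal value is thin, so verify 2.5 mM before adopting it.

Finally, convert areas to concentrations within the calibrated range, retaining the intercept. Subtract sample from control to obtain x, and divide by the flavonol concentration.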